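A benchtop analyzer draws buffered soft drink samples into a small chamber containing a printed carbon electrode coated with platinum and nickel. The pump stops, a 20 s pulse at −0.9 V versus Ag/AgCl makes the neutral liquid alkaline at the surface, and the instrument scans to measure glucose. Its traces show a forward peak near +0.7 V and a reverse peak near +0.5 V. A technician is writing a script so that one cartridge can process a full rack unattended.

In traces like these, the glucose signal comes from NiOOH, and the platinum serves chiefly as a source of hydroxide. Readings across a rack are comparable only if the nickel surface recovers each time.

**Question 1. What should the script do for each vial?**

With the pump stopped, it should apply the 20 s pulse and at once scan from 0 to +0.8 V and back, with 50 mV/s as a first choice. It should then clean the electrode at −0.2 V for 60 s while that sample is still in the chamber. Pumping in the next liquid comes last. A new cartridge should go through this sequence five times with fresh buffer before seeing standards. For calibration, divide the forward peak current by the reverse peak current and take the absolute value. Dilute the drinks into the range where this ratio is linear.

**Question 2. Why not use an oxidizing step, or let the next pulse do the cleaning?**

Oxidative cleaning suits electrodes on which platinum or gold reacts with the glucose. Here the suspected blocker is negatively charged gluconate held on oxidized nickel, which a mildly negative potential would release. Holds at just 0 to +0.2 V make the electrode less reusable. Relying on −0.9 V alone also lets the signal decay, possibly because so strong a pulse drives the bound product into further reactions. Either shortcut would understate glucose toward the end of the rack.

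**Question 3. How can the technician tell that the cleaning works on this cartridge?**

The mechanism is unproven and the setting rests on narrow evidence, so it needs a local check. She should feed the most concentrated standard repeatedly to separate cartridges, omitting the hold on one and varying it around −0.2 V on the rest, then select the least drift. The script must log each peak current, because their ratio can conceal lost nickel sites. Finally, buffer should read at baseline and glucose added to a drink should be recovered.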